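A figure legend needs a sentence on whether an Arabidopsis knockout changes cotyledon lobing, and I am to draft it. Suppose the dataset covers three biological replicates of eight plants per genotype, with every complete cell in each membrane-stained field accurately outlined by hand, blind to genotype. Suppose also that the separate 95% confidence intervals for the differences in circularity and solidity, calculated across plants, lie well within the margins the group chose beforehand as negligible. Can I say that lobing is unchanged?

When would I distrust that sentence? I would hesitate if it rested on two genotypes overlapping in a PCA of PaCeQuant measurements. That program often yields smaller, less lobed cells than tracing along a diagonal, and a mutant with more lobing by hand can sit among wild-type points in its PCA. The trouble could lie in the detection of large, elaborate cells, or it could lie in different sampling and outlining, combined with a PCA that conceals a modest change.

Here, though, every complete cell is accurately outlined. No detector has had the chance to skip or split one, and no diagonal has selected among them. Each parameter also has its own interval, so nothing depends on how a cloud of points looks. None of those explanations has any hold on this dataset, and tracing a diagonal sample would merely repeat part of the work.

That leaves the ordinary steps for writing up the result.

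First, I'll define circularity as 4π × area / perimeter² and solidity as area / convex hull area, and explain that lower values generally go with stronger lobing.

Second, I'll plot one summary value per plant for each measure, marking the three biological replicates, so readers can see the units behind the comparison.

Third, I'll give each estimated difference with its 95% interval and the margin chosen in advance. This is what supports the claim. A nonsignificant test alone could reflect imprecise data, whereas these intervals exclude differences large enough to matter.

Fourth, I'll state that all complete cells were traced blind to genotype, and confine the claim to the cotyledons that were measured.

I can take the result as it stands, without remeasuring. The legend will say that cotyledon pavement cell lobing, assessed by circularity and solidity, is unchanged in the knockout within the stated margins.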